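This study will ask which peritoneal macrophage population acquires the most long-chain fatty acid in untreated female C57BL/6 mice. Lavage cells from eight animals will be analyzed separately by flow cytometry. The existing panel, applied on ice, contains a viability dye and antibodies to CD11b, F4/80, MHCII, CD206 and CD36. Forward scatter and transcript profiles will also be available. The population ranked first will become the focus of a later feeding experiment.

We will rank populations by direct BODIPY C16 uptake (5 µM, 20 minutes, 37 °C), paired within each mouse. Size and cold CD36 staining can give the opposite order, because small MHCII+CD206+ cells stain more weakly than F4/80-high residents yet take up more. MHCII-high cells gain surface CD36 during such an incubation, so we will also report each population's background-subtracted warm-to-cold CD36 ratio. Intracellular CPT1A, mitochondrial potential and Cd36/Pparg transcripts will serve as supporting predictors, and we expect them to favor the small cells. Attributing uptake to CD36 would require blockade or deletion.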